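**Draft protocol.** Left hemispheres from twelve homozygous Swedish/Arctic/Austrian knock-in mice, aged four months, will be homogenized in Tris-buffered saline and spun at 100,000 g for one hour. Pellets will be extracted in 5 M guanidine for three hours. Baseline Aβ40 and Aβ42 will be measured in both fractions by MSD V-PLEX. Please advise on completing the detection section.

**Comments.** The peptide is mutated within a commonly used antibody site. Such overlap can weaken binding, but it need not make an assay inferior, since background and target accessibility also set the limit. Here, avoiding 4G8 because it spans the Arctic residue could sacrifice your weakest baseline values. Limited experience with these brains actually puts 4G8 ahead of 6E10 in sensitivity, though the cause is unknown. Please add these steps:

1. Test both kits on the same pooled extracts. If only one is affordable, take 4G8.
2. Start with soluble extract neat and guanidine extract at 1:20, then titrate.
3. Give the standards equal guanidine, 250 mM at 1:20.
4. For each peptide, choose the kit that tolerates most dilution with acceptable linearity and spike recovery.
5. Report Aβ42/Aβ40 alongside concentrations, and mark those concentrations as provisional unless calibrated with Arctic peptides.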